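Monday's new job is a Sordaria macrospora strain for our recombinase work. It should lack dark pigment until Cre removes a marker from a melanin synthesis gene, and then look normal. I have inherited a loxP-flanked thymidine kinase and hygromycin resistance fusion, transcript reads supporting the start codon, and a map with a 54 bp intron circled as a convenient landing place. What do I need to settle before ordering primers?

I should put the cassette about 7 bp ahead of the start codon and leave the circled intron alone. Either position can abolish pigment, so the deciding question is which one tolerates what Cre leaves behind.

That remnant is 34 bp of loxP plus any outer cloning bases, a large addition to a 54 bp intron. Even if I spare the donor, branch point and acceptor, I could get perfect excision with slow, feeble darkening. A hairpin disturbing splicing is a possible cause, though unproven. Just upstream, the same remnant can have almost no effect.

My arms will meet without removing any native bases, and both loxP sites will face the same way. I will write out the final allele, trim spare linker and make sure no new start codon appears.

This preference rests on little evidence, and other groups have had mixed outcomes. Before trusting colour, I will verify several excisants by PCR and plate equal inocula alongside wild type and the pale parent. When and how deeply they darken will fix my scoring rule.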